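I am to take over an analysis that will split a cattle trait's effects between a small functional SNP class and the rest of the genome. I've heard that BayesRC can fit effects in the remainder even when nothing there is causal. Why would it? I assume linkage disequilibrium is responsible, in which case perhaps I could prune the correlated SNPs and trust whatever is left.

The behaviour itself is established in simulated cattle traits. With all causal variants annotated, anywhere from a couple of hundred to a few thousand effects can end up outside, mostly tiny ones.

My explanation is only a candidate, though. The remainder does offer many correlated stand-ins for causal variants. But tiny effects may also be so hard to tell from zero that their count mainly follows the prior or a slowly mixing chain. In that case pruning could leave the problem in place, so it wouldn't entitle me to trust the counts.

I can measure the leakage without settling its cause. I'll generate several traits from our genotypes, at our heritability and sample size, with a plausible range of effect numbers and sizes, all inside the functional class. I'll fit them exactly like the real trait, then shift increasing shares outside and report each scenario that matches. A real outside count well above the all-inside runs goes down as possible missed signal. A similar one goes down as establishing neither a gap nor full coverage.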